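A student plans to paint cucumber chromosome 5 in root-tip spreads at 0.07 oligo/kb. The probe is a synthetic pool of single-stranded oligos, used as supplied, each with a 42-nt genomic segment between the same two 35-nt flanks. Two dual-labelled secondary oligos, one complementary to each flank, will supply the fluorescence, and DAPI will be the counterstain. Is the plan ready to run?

Whenever a signal is recruited to docking sites, we should ask whether every kind of site has a partner. Detection designed from one written sequence can miss half of them, because a duplex also contains the opposite strand, with different sites of its own. In a PCR-made paint, both strands bind the chromosome and display four distinct flanks. Such a paint is brighter with four secondaries, comprising both flank sequences and both reverse complements.

That shortfall requires a second strand, however, and this pool has none. Every molecule that reaches the chromosome displays the same two flanks, and each flank has its secondary.

The plan is ready. The student should combine the probe and the two secondaries in the usual formamide, SSC and dextran sulfate mix, denature it, and hybridize it to the denatured slide overnight at 37°C.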